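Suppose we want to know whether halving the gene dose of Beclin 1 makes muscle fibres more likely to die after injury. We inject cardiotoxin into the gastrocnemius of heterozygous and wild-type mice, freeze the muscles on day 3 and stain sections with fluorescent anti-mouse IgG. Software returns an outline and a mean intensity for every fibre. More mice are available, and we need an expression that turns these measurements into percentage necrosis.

Reporting the IgG-positive percentage as necrosis could overstate death by tens of percentage points, and in only one genotype.

To see why, consider how a fibre becomes bright. IgG enters from the extracellular fluid whenever the sarcolemma is sufficiently permeable. That happens in N necrotic fibres, but also in L leaky fibres that may recover. With A ambiguous positives and T total fibres, and setting regenerating fibres aside from the positive count:

Positive percentage = 100 × (N + L + A) / T.

If staining stays within the infiltrated lesion, L is negligible and ordinary counting works. With reduced autophagy, however, L can account for most of the section. Dystrophin and nNOS cannot separate the terms, since both can move inside either kind of fibre. We therefore need morphology and time.

1. Sample each genotype uninjured, at day 3 and around day 6.
2. Image whole sections for IgG, laminin and nuclei, with H&E and embryonic myosin on adjacent sections. Use non-mouse primaries to avoid detecting endogenous IgG by mistake.
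3. Derive intensity thresholds and normal sizes from each genotype's uninjured muscle, since baselines may differ.
4. Working blind, assign positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate to L. Assign those surrounded or invaded by cells, typically small or irregular, to N. Tally ambiguous, regenerating and undamaged fibres separately.
5. For each mouse, calculate **necrosis = 100 × N / T** and **leakiness = 100 × L / T**.
6. Report lesion area and necrotic fibres per unit of that area. A higher density may mean more death or slower clearance.
7. Inspect the corresponding region at day 6. Survivors should be full-sized and IgG-negative, with peripheral nuclei and sarcolemmal dystrophin. Replacements should be small, centrally nucleated and positive for embryonic myosin.

The last step tests our weakest assumption, because the evidence that leaky fibres survive is indirect and may not extend to this line.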